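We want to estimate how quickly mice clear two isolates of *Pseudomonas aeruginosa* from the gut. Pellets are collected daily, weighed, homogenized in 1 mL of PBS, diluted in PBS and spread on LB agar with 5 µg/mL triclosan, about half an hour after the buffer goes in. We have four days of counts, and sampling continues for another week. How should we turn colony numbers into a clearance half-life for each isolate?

A colony count measures only the living cells that can grow on that agar after the handling they received. For *P. aeruginosa*, about 30 minutes in PBS can leave viable cells unable to form colonies on LB-triclosan, although either treatment alone is tolerated.

Suppose a pellet of mass m holds N viable CFU/g. Homogenize it to volume V, dilute D-fold and plate volume v. With recovery r, the expected count is

C = r × N × m × v ÷ (V × D).

The usual calculation, C × D × V ÷ (v × m), therefore returns rN. If clearance is exponential with rate k, then

ln(measured CFU/g) = ln N₀ − kt + ln r.

A constant r would leave the slope intact. However, r depends on strain and apparently on plating density, which can change as the mice clear the organism. Fecal counts may be tenfold low or worse for one isolate and correct for another, so no fixed factor rescues the fit. We must bring r near one.

1. Keep the PBS, but plate on Vogel–Bonner minimal (VBM) agar without triclosan, which selects by metabolism. Alternatively, keep the triclosan and use LB broth throughout, working quickly with cool samples. That option still needs validating for feces.
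2. Homogenize each weighed pellet in 1 mL, transfer 20 µL into 180 µL serially, and plate several dilutions. Counts should fall about tenfold per step.
3. Confirm that pellets from uninoculated mice give no interfering growth.
4. The evidence comes from one laboratory, so measure r yourself. Process three independent cultures per isolate in both PBS and LB at your real timing and temperature. Divide selective counts by plain LB counts, and choose a combination near one.
5. Calculate N, fit ln N against time, and report the half-life as ln 2 ÷ k.

Leave the first four days out of the fit, because changing recovery would distort the slope.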